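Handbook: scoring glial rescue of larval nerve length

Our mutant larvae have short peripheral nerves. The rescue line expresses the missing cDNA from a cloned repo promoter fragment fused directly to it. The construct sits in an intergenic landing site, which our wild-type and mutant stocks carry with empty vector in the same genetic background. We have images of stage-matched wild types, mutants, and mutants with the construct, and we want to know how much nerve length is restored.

The usual approach is to compare rescued animals with mutants, and it fails when the expression tool changes the phenotype itself. For example, repo-GAL4 is a lethal insertion in repo, a gene that glia need. One copy can worsen a mutant enough to hide substantial rescue, so experiments using it need mutants carrying that driver as their baseline.

Here the repo promoter is a cloned fragment at an intergenic site shared by every group. Both native copies of repo are intact, and there is no GAL4. The ordinary comparison is right, and no extra cross is needed.

1. Confirm each larva's genotype and stage from the records. Exclude any with a Tubby balancer, because body shape affects the dimensions of the nervous system.
2. Code the image names before measuring, so that expectations cannot influence where you place the endpoints.
3. Trace the same nerves between the same landmarks in every animal, since length differs between segments. Average within each larva, because the larva is the independent unit.
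4. Calculate the means for wild types (W), mutants (M), and mutants with the construct (R). Check that W − M is clearly above zero, because a small deficit makes any rescue fraction unstable.
5. Estimate the length restored as R − M, with a Welch 95% confidence interval, which allows the groups to differ in spread.
6. Report the fraction rescued as (R − M)/(W − M). Give W − R with its interval as well, so that readers can see how much of the defect remains.
7. Read the result directly. An interval for R − M wholly above zero supports rescue. A narrow interval around zero means that this construct restores little or no length, while a wide one calls for more larvae.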